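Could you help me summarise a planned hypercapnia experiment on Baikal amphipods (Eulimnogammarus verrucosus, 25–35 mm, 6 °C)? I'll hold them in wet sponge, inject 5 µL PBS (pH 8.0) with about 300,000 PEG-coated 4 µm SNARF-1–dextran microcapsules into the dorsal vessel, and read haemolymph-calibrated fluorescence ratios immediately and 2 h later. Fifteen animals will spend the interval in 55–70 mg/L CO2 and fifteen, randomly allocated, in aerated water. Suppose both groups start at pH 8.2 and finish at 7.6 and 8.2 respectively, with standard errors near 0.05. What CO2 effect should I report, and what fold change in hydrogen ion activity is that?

SNARF-1 is usually used in mammalian cells and buffers near neutral pH, and it relies on the sample lying near its pKa of about 7.5 and behaving like the calibration medium. Your range of 7.6–8.2 is usable, and calibrating in haemolymph deals with the main matrix difference. Provided that calibration is done near 6 °C, any remaining error should be far smaller than 0.6 units.

The injection could itself disturb pH, since 5 µL is roughly several percent of the haemolymph volume and handling can cause lactate to accumulate. However, both randomised groups receive the same treatment, and the aerated animals finish where they started. To explain your result, injection would have to acidify only the exposed animals, by a large amount. The stable controls give no reason to suspect that, whereas CO2 readily does so by diffusing across the gills.

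Some CO2 could also escape while the animals are in the sponge. With prompt readings this should be minor, and it would make your estimate slightly conservative.

You can report that 2 h in 55–70 mg/L CO2 lowered haemolymph pH by 0.6 units relative to injected, aerated controls (7.6 versus 8.2, with 15 animals per group). The standard error of that final difference is about 0.07, giving a rough 95% interval of 0.45–0.75 units. Hydrogen ion activity rose by a factor of 10^0.6, or about fourfold (roughly 2.8–5.6-fold), from about 6.3 to 25 nM.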